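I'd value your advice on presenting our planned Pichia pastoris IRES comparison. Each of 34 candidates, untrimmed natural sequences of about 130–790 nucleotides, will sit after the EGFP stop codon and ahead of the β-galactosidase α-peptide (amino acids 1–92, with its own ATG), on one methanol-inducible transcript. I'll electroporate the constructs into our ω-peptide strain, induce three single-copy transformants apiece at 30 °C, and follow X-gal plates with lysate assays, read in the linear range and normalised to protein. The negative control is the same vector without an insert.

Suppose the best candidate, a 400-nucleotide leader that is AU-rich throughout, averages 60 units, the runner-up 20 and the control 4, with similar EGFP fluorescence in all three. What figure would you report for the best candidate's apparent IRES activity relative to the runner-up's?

The EGFP stop codon is meant to end translation, but occasionally leaks, and α-peptide tolerates fusions. Readthrough would therefore matter if ribosomes could traverse the insert in frame. An AU-rich stretch of 400 nucleotides, however, should contain roughly ten stops per frame, since UAA, UAG and UGA are themselves AU-rich. With leakage typically around a percent or less at each, essentially no fusion would emerge. Readthrough is more plausible in the insert-free control, but even if it explained all four units, the ratio would only move from 3.5 to 3.

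The insert also exists as AT-rich DNA, which can exclude nucleosomes and support transcription initiation. A small amount of capped α-peptide message could supply much of the signal without changing EGFP. This is a real limit on assigning a mechanism, and requires a promoterless construct and transcript mapping before a true IRES is claimed. It does not alter a figure explicitly reported as apparent activity.

The remaining steps give little reason for a candidate-specific correction. Methanol changes metabolism broadly, but all strains receive it, and similar EGFP at single copy argues against large differences in induction or transcript abundance. X-gal accumulates an insoluble product and saturates visually, but does not supply the numbers. Lysis and dilution can affect α–ω association, but every construct encodes the same peptide in the same host, and the assays are in the linear range.

The figure to report is therefore (60 − 4)/(20 − 4) = 56/16, or about 3.5-fold. Suitable wording is: "The best candidate showed 3.5 times the background-subtracted apparent IRES activity of the runner-up, measured as β-galactosidase activity per unit protein, with similar EGFP expression." The raw means of 60, 20 and 4 should appear alongside it, making clear that the uncorrected ratio is threefold.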